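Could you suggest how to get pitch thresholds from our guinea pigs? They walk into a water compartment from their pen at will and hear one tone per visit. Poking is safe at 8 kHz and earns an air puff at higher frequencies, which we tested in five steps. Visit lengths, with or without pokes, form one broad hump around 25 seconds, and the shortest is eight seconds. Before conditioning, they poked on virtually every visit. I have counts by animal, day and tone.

Use every visit. Free-access tasks overestimate thresholds when animals dart through without meaning to drink, adding spurious false alarms. That shows up as a separate peak of very short, pokeless visits. Your durations form one hump starting at eight seconds, so there is nothing to trim.

For each animal and step, calculate (pokeless visits + 0.5)/(visits + 1) for the higher tone and for 8 kHz on the same days. Convert both to normal quantiles and subtract the second from the first. That gives d′, and threshold is where it crosses 1.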